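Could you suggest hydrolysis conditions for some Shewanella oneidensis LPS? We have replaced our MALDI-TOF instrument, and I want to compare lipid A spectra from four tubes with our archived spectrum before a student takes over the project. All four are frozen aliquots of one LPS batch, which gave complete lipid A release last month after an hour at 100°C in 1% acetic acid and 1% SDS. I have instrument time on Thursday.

Most people would repeat last month's recipe, and that is the right choice. Release can fall short when you move to an untested strain, especially one of another serotype, whose core may differ. That calls for a gel check and, if it resists, stronger hydrolysis. Your tubes, however, hold the very batch that already cleaved completely.

Heat them in 1% acetic acid and 1% SDS at 100°C for one hour, recover the lipid A as before, and acquire your spectra on Thursday. Harsher treatment would only risk stripping phosphate or acyl chains.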